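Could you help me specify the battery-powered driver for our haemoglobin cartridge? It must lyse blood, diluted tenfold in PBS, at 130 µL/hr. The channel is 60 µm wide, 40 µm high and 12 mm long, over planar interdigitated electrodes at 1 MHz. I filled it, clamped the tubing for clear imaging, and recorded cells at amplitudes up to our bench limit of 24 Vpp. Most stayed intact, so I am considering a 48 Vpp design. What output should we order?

Hold the order until you have measured the threshold in moving blood. With the tubing clamped, negative dielectrophoresis drives cells off the high-field electrode edges and onto the sheltered centres. In a working cartridge, flow drags them over successive edges, so your present supply may already suffice. This sheltering has only been described qualitatively, but you can check your recordings for survivors lined up along the middle of each finger.

1. Convert flow rate Q to mean speed using u = Q/(width × height). Begin at 13 µL/hr, which gives 1.5 mm/s. Transit time, length/u, is then 8 seconds.
2. Pump unpowered for at least 10 seconds, until flow is steady, and make sure whole cells reach the exit.
3. Without stopping the pump, apply 24 Vpp and record the inlet and outlet, ideally at wider sections where cells slow down.
4. Allow several transits before judging, since cells beside the walls trail behind. Track outlet temperature throughout, keep runs short, and reject any nearing 50 °C. Heat alone bursts red cells at about 55 °C, which a chip can reach within a minute.
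5. Pass the setting if cells still stream in while no moving cells or streaks come out. Disregard cells previously stuck to walls, and rule out a build-up on the array.
6. Cut the power, confirm that cells return, and let everything cool.
7. Repeat about 1 V lower each time until some survive. Count cells in the effluent at the lowest passing setting, because video can miss a few.
8. Do the same at higher speeds, including your operating point of 15 mm/s, and record each threshold with its speed and geometry.

Specify the driver from the threshold at 15 mm/s, which will probably exceed the slow-flow value, plus headroom that passes the temperature check. If nothing clears at that speed, try a lower throughput. Be wary of deepening the channel, as cells far above the electrodes may escape.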